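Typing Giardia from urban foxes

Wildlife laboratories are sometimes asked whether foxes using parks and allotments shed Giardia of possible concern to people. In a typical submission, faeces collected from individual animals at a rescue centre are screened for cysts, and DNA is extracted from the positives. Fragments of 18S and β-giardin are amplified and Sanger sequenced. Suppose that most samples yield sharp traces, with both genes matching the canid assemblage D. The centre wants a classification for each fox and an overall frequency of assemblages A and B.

These results establish that D is present, but leave zoonotic status undetermined. Genotyping PCRs can favour different members of a mixed infection, and the neglected member often leaves no mark on the chromatogram. Because 18S and β-giardin can both miss B, they may agree and still be incomplete. Use the following procedure.

1. Screen with 18S, which usually amplifies most readily, then run β-giardin and glutamate dehydrogenase (GDH) on every sample, however well the early results agree. GDH may yield a product from only a minority, yet it can expose B that is invisible at the other loci. Consider adding triose-phosphate isomerase or assemblage-specific PCRs.
2. List all assemblages found in each fox. Read D, D and B as a probable mixture of D and B, without taking a vote. Repeat unexpected findings, since contamination and recombination also cause disagreement.
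3. Classify a fox as "yes" if any locus reliably shows A or B. Use "no", meaning none detected, only when assays able to reveal both in mixtures have worked on that sample. If those assays failed or were omitted, use "undetermined". This is the decisive rule, because counting such animals as negative understates carriage.
4. Assess the panel. For each assay and assemblage, divide the number of samples detected by that assay by the number detected by any assay, keeping host species separate. The ratio flatters sensitivity because infections missed by everything are absent from the denominator.
5. Test known DNA mixtures, such as B diluted into D, for a more direct check. Evidence for the biases comes from small numbers of pets, and the pattern may differ in foxes or with other primers. Do not borrow correction factors.
6. Divide the "yes" count by the number of infected foxes tested, and report it as a minimum alongside the number undetermined.

Detection of A or B indicates zoonotic potential and does not demonstrate transmission to park users.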